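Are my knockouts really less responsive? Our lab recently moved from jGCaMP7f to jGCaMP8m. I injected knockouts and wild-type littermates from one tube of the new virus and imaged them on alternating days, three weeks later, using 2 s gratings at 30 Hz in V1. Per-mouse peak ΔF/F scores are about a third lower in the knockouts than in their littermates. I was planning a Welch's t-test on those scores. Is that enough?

Go ahead with that test, using one score per mouse, and report the difference with its confidence interval.

An indicator switch causes false deficits when new animals are judged against the old sensor's norm. For gratings at 30 Hz, jGCaMP8m peaks are about 0.85 times those of jGCaMP7f, and jGCaMP8f peaks only about 0.4 times. Both of your groups received the same virus and imaging protocol, so the switch cannot explain their difference. No rescaling is needed. If the test supports it, report smaller evoked calcium responses in the knockouts.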